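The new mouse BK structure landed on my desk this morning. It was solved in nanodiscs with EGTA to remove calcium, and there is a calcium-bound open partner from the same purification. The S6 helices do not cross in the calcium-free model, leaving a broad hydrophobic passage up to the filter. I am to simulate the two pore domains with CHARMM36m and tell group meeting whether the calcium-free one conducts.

The usual approach restrains the truncated backbone throughout, and that can make closed BK look open. Dewetting needs S6 to move inward a little and reorient its hydrophobic residues. Held apart, the helices keep the passage wet. Once they are free, current can drop roughly tenfold.

I will therefore minimize and restrain each backbone (1000 kJ/mol/nm²) for just the first 50 ns. After full release, I need 200 ns or longer without voltage, until water occupancy, diagonal S6 distances, side-chain orientations and hinge hydrogen bonds stop changing. Production stays unrestrained, with eight 1 µs replicas per structure at 300 mV in 1 M KCl. I get current from net charge crossing per unit time.

My criterion is markedly lower hydration and current than in the calcium-bound control, and a couple of dozen lingering waters would be compatible with that. I must also check for lipid entry, an intact tetramer, and slight, consistent compaction confined to the calcium-free pore. My slides will distinguish deposited from relaxed coordinates, without claiming either is the physiological closed state.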